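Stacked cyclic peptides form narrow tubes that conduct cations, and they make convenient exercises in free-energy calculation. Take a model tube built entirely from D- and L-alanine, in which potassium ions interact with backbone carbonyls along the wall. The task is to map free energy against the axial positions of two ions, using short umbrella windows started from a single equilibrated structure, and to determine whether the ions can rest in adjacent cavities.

Whenever backbone groups coordinate an ion, look at the side chains attached to them. A side chain with several slowly exchanging rotamers can give a different ion map for each. This happens with F357 in the chloride transporter CLC-ec1, where the rotamers must be mapped separately and weighted before stability is judged.

Alanine's side chain, however, is a methyl group. Turning it only exchanges equivalent hydrogens, so this tube has no distinct rotamers to separate. The ordinary calculation, with only the ions biased, is appropriate.

1. Define z₁ and z₂ as the ions' positions along the tube axis, measured from the tube's center of mass. Cover the adjacent cavities and a reference region in which one ion is in solution. Use a cylindrical wall to limit that ion's sideways drift.

2. Lay out a grid of windows. A spacing of 0.5 Å and a harmonic bias of 20 kcal/mol/Å² are reasonable starting choices.

3. Place the ions at each window's center, minimize, and let the surrounding water relax. Begin with 500 ps per window and exclude at least the first 50 ps.

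4. Inspect the position histograms. Add windows wherever neighbors fail to overlap.

5. Remove the biases with the weighted histogram analysis method to obtain P(z₁, z₂). Calculate W = −kT ln P and set the reference region to zero.

6. Compare maps from the first and second halves of the retained data, extending the runs until they agree. Estimate uncertainty from blocks longer than the correlation time.

7. Locate the region where the ions occupy adjacent cavities, and measure its free energy and the barriers around it. If a standard binding free energy is wanted, integrate over the well and correct for the cylinder and the standard concentration.

Report this one map, and call the ion pair locally stable if it lies in a well whose exit barriers clearly exceed both kT and the uncertainty.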